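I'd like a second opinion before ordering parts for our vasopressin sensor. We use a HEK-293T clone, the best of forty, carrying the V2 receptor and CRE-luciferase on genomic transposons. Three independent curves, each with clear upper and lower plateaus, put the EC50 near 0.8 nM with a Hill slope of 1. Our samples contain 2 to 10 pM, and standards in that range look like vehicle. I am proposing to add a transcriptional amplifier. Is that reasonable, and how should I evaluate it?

Your receptor and reporter are already in the genome. A disappointing EC50 deserves suspicion when it comes from transient co-transfection, where uneven plasmid loads probably mask sensitivity. You have measured stable cells and screened clones, so take the curve at face value and try the amplifier.

With a Hill slope of 1, the fraction of the response range is c/(c + EC50), where c is concentration. Your samples therefore reach only about 0.25% to 1.2% of that range, which readily explains why they resemble vehicle.

Add the amplifier to your existing clone and test it beside the parent. Apply vehicle and a vasopressin series from below 1 pM through saturation, with extra points between 2 and 10 pM, in triplicate for about 24 hours. Fit four-parameter logistic curves and repeat on independent days.

Accept the new circuit if your target concentrations give graded signals above its own vehicle mean plus three standard deviations, since amplification can raise background too. Then confirm antagonist blockade, performance in your sample matrix and consistency across passages.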